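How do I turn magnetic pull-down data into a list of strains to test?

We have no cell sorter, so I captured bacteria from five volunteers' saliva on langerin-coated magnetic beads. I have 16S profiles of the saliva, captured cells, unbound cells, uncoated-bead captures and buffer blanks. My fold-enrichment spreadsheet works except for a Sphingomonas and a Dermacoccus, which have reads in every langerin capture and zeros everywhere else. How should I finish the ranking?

Most people would first delete those two rows as contamination, or add a pseudocount to make the division work. Deleting them may lose binders, while a pseudocount lets an arbitrary number set their rank.

Beads can concentrate rare cells until they become detectable, just as a sorter can. They can also capture an intact stray bacterium because its glycans bind langerin. A reputation as a water or skin organism therefore does not answer your question.

Rank the taxa that are well measured in saliva, and put these two on a separate, unscored list. They recur across volunteers and are missing from your controls, so both merit testing alongside the top scorers.

Obtain pure cultures of each species matching those variants. Titrate langerin by flow cytometry, with unstained and detection-antibody-only controls, and require inhibition by 20 µg/mL mannan and, separately, 10 mM EGTA. There is too little evidence to predict how many will pass. Report any that do as binders detected only after capture. Calling them oral residents would take independent evidence, such as targeted qPCR on the saliva.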